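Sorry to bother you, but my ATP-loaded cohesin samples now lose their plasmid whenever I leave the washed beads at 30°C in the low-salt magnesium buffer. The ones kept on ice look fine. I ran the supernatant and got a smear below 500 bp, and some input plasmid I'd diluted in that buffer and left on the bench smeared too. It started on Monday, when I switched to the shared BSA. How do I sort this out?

Your buffer almost certainly contains a nuclease, most likely from the shared BSA, since plasmid degrades even without cohesin.

- Remake the buffer from clean stocks with nuclease-free or recombinant albumin, or substitute 0.01% Tween-20 for now.
- Incubate 100 ng plasmid for an hour at 30°C in old buffer, old buffer plus EDTA in excess of the magnesium, and fresh buffer with shared, new or no BSA. Run all five on a gel.
- If only the old buffer and shared BSA samples smear, you have your source. Protection by EDTA confirms a metal-dependent nuclease. If BSA-free buffer also smears, replace the water and magnesium stock, then the plasmid prep.

Repeat the affected experiments since Monday, keep your own BSA aliquots, and warn the others using that tube.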